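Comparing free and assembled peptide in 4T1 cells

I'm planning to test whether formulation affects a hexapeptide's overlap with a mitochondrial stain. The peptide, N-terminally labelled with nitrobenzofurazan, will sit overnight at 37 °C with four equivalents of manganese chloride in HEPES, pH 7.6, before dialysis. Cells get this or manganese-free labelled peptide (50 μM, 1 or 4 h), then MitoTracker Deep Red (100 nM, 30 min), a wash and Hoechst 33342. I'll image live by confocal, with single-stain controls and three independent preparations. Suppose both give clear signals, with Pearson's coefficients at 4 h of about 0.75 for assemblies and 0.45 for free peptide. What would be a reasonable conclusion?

Let's put the two arms side by side and ask what else differs. Dialysis can remove peptide, and nitrobenzofurazan changes brightness with its surroundings, so equal nominal doses needn't give equal signals. Pearson's coefficient is unaffected by simple intensity scaling, so that part cancels. Noise doesn't cancel, but dragging 0.75 down to 0.45 would require added noise to make up roughly two thirds of the free peptide channel's variance. With clear signals, analysed within cells, that is unlikely. We should still base the 50 μM on recovered peptide.

Next, only one arm receives manganese, which could alter the mitochondria we use as our reference. Four equivalents means nominally 200 μM before dialysis losses, for only four hours. To produce this gap, it would need to change the stain's distribution substantially, which we would see as diffuse staining or a collapsed network. Modest dimming wouldn't do it.

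Finally, we are following the dye at a resolution of a few hundred nanometres. That can't locate the manganese or distinguish peptide inside mitochondria from peptide beside them. This would matter for a claim about metal delivery, but our question is only about overlap.

We can reasonably conclude that the manganese-assembled formulation gives greater overlap between the peptide's label and the mitochondrial stain at 4 h in 4T1 cells, consistent with increased mitochondrial association. The effect belongs to the formulation as a whole, and the coefficients describe spatial correlation, so 0.75 doesn't mean that 75% of the peptide reached mitochondria.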